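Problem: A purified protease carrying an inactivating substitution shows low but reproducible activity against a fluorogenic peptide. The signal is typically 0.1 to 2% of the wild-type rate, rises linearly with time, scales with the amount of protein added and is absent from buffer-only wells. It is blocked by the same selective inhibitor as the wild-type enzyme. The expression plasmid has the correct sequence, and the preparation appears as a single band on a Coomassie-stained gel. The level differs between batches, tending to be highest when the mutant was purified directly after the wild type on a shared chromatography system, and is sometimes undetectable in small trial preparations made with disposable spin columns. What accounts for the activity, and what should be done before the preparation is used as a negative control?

The activity is almost certainly wild-type enzyme carried over on the shared chromatography system. Dependence on purification order and its loss with disposable columns argue against intrinsic residual activity, while the inhibitor result argues against an unrelated host protease. Coomassie cannot reveal a contaminant of the same size.

Remake the mutant from a fresh, sequence-verified colony using new or dedicated resin. Bypass the system, or clean its whole flow path with 0.5 to 1 M NaOH where compatible, and assay a blank run. In future, purify the mutant first.

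Test each batch at the highest intended concentration and longest incubation against a wild-type dilution series reaching 0.01%. If a consistent trace survives clean preparation, suspect residual catalysis or mistranslation, and try another codon or a second catalytic substitution.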